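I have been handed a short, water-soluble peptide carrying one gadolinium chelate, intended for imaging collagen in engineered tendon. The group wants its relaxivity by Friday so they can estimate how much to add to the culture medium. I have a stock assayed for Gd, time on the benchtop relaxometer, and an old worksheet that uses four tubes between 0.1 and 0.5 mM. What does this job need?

I need a wider series. Even hydrophilic peptide conjugates can associate and tumble more slowly, perhaps doubling r1 by millimolar concentrations. Those four tubes could look linear while overstating the dilute value.

I will make eight concentrations from 0.02 to 2.5 mM Gd, replicating the blank and weakest samples. For each, I will calculate r1 = [1/T1 − 1/T1(buffer)]/c, with T1 in seconds, and plot it against log concentration. Constant values earn one number. Otherwise, the group gets the curve and any dilute plateau. Evidence for association is limited and indirect, so my peptide needs its own test.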